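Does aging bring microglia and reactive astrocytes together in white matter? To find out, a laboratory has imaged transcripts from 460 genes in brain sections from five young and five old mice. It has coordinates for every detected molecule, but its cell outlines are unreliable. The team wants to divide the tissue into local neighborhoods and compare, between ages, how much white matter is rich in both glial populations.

**1. What must be established before neighborhoods can be compared?**

The team needs a trustworthy multigene signature for each population. Summing transcripts in square bins and applying independent component analysis (ICA) can supply these without outlines. Cell-sized bins are tempting, but they can yield components describing one gene each, probably because sparse fragments hide shared variation. An apparent change in glial territory could then reflect just one transcript. Bins near 40 µm can still reveal scattered glia because ICA separates mixed sources.

**2. How should the width be chosen?**

Build grids at 10, 20, 30, 40, 60 and 90 µm, excluding bins with fewer than five transcripts. For each grid, normalize with sctransform, keep every gene, and run FastICA with about 100 components. Make each component's most extreme weight positive, and retain those with kurtosis above 3.

Within each component, calculate z = (loading − mean loading) / standard deviation of loadings. Count genes with |z| ≥ 3 as contributors. Plot against width the fractions of components with exactly one contributor and with at most three. Select a width comfortably above the sharp rise at small sizes that still resolves the white matter tracts. The limit may shift with panel and tissue, so 40 µm is only a starting value. Do not select by highest kurtosis or reproducibility, since one-gene components can excel at both.

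**3. How does this lead to the age comparison?**

Annotate components from their contributors and maps, confirming that both glial signatures contain several coherent markers. Merge duplicates, and remove artifacts, uninterpretable components and those occupying only a few bins. Cluster bins from all animals on a shared set of retained components, and identify clusters with high weights for both signatures. Calculate their share of white matter area per mouse, then compare ages with mice as replicates. This measures shared territory, while contacts between individual cells would require segmentation.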